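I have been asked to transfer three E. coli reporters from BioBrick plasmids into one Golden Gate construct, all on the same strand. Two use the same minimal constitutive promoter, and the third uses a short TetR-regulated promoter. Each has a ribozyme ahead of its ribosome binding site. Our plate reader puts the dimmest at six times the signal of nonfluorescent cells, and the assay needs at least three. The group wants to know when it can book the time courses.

These promoters begin almost at their -35 boxes, so the new assembly scars will land in DNA that RNA polymerase touches. The ribozymes cannot help, since they act after transcription has started.

First I need the margin. Brightness B times autofluorescence becomes 1 + (B - 1)/f after an f-fold drop. Allowing tenfold for unmeasured junctions gives 1 + 5/10 = 1.5, which fails. The booking must wait for measurements.

Keeping the original upstream DNA would be simplest. I won't rely on a spacer designed to look neutral, because polymerase may respond to that too. If the junctions must change, I will work as follows.

1. I will measure each promoter behind every planned junction, since rankings do not transfer between promoters. The working constructs set my targets, and any promoter already performing adequately needs no screen.
2. In each remaining promoter's worst context, I will insert 36 random bases between scar and promoter. That takes inverse PCR with two 5'-phosphorylated primers, each extended by 18 degenerate bases, then DpnI digestion and blunt ligation. Shorter spacers seem less consistent, on limited evidence.
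3. I will borrow a flow cytometer and compare geometric means for about two 96-well plates of clones with the reference. The regulated promoter gets tested induced and uninduced, with TetR present.
4. I will choose clones that match the target, then retest and sequence them. If none match, I will change the promoter or ribosome binding site.
5. Each spacer and promoter becomes one part, with different spacers on the repeated promoter to limit recombination.
6. I will swap junctions or reorder the units and confirm that expression and induction ratios hold.

This approach rests on only a few promoters, and polymerase can reach beyond 36 bases, so I will also measure the finished plasmid before we book.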